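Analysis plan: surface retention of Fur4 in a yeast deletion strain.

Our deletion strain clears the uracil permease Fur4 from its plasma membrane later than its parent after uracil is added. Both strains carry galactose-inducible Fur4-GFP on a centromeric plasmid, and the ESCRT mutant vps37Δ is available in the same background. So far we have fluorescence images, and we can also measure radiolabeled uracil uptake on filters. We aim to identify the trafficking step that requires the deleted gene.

Late clearance can mean that Fur4 enters the cell slowly, or that it enters normally and returns after failed sorting at the multivesicular body (MVB). A routine cycloheximide chase alone could miss the second defect, because the drug prevents detectable Fur4 recycling. We will therefore measure recycling without the drug, then use it deliberately to isolate internalization.

1. We will induce the parent, the deletion strain and vps37Δ with galactose for 90 minutes, then chase with glucose for 20 minutes. This promoter shutoff will limit new synthesis.
2. After recording baseline uptake, we will withdraw carbon for about 60 minutes, until surface fluorescence disappears.
3. Half of each culture will receive glucose, and half will receive glucose plus 0.1 mg/ml cycloheximide.
4. At 3, 10, 30 and 60 minutes, we will take images and calculate 100 × uptake / pre-starvation uptake. We will proceed if vps37Δ recovers only without the drug. The parent sends Fur4 to the vacuole and cannot be the positive control.
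5. In fresh cultures with Fur4 at the surface, we will trigger endocytosis with either 40 µg/ml uracil or cycloheximide, following parent and deletion strain for two hours.
6. For the cycloheximide cultures, we will plot the percentage of initial uptake on a log scale against time and compare slopes as internalization rates.

A shallower slope in the deletion strain will point to impaired internalization. Matching slopes, together with delayed clearance in uracil, will point to increased recycling, plausibly from defective MVB sorting. Since the triggers differ, we will support that reading by checking that surface Fur4 is ubiquitinated normally and that the deletion does not worsen the 5-fluorouracil sensitivity of vps37Δ.

Matching slopes will not exclude a subtle internalization defect. The mechanism of the drug's block is unknown, so we will not infer that recycling needs a newly made protein.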